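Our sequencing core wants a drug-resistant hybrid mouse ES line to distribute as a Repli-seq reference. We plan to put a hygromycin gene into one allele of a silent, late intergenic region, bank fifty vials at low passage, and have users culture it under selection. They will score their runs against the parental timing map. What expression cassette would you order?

You are modifying a standard while keeping its old reference values. That works only if the modification leaves the certified property alone, and otherwise accurate measurements get scored as errors. An expressed marker can make its domain replicate earlier, probably through transcriptional elongation, so your users could blame their technique for a real local shift.

Order human PGK. Although mouse PGK sounds the natural choice, it can advance a late locus in these cells even with a short marker. Human PGK spares that locus and almost all others tested, provided its transcript stays short.

Check the delivered promoter's species by sequence, use a terminated transcript of about 2 kb, and orient it away from long genes. Your site still needs validating, so compare the clone with its parent by replicated, allele-resolved, multi-fraction Repli-seq, and bank it only if the domain is unchanged.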